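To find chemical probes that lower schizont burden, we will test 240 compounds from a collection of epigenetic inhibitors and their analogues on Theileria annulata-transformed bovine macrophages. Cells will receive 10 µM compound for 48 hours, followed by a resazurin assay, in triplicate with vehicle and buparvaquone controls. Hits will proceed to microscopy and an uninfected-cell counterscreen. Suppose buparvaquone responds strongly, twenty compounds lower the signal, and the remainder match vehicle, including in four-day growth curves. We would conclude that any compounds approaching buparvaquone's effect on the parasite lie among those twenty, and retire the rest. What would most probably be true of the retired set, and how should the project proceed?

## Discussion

What does resazurin measure here? It mostly reports host cell number and metabolism. The usual argument is that these macrophages need the parasite to proliferate, so losing parasites must lower the signal. Buparvaquone seems to confirm that. But it only shows that poisoning the parasite stops the host.

Could burden fall sharply while the host keeps growing? I think so. A schizont contains many nuclei, and their number varies widely among dividing cells. Transformation depends on parasite signals, which need not scale with that number. A much smaller living schizont could still supply enough. An epigenetic inhibitor might slow parasite nuclear division or promote host clearance through autophagy. Either could shrink the schizont and leave resazurin unchanged.

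Do the four-day curves exclude this? No. They argue against a modestly delayed arrest, but they still measure the host. A cell with a third of its usual parasite load might grow normally throughout. Could assay noise be hiding hits instead? Triplicates and agreeing growth curves make that a small concern.

What about the twenty? At 10 µM, many epigenetic inhibitors harm mammalian cells directly. I expect host toxicity to explain a good share of them. The counterscreen can remove those, but it cannot recover anything already discarded. The plan may therefore select against the cleanest probes.

So what is in the retired set? Most of those 220 compounds are probably inactive. Still, I think it more likely than not that one or a few lower burden substantially, possibly approaching buparvaquone on that measure. I would not retire them yet. I would make microscopy the primary screen for all 240, which is only a modest number of plates. Stain DNA and a schizont marker at 48 hours, and count parasite nuclei per host cell against both controls. Then use resazurin to rank the imaging hits, favouring those that spare the host.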